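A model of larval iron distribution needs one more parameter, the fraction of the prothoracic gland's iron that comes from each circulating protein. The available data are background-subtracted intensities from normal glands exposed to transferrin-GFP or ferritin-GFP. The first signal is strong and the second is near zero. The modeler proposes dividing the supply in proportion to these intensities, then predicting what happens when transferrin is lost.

These carriers hold very different loads. Retained signal scales as iron carried in × (tags per carrier ÷ atoms per carrier). That factor is about 1 for transferrin and perhaps 0.001 for ferritin, so equal supply could leave ferritin invisible. Tag interference could reduce it further. The parameter is therefore undetermined, and the readout must respond to iron itself. Expose iron-starved, trafficking-competent AGBE knockdown glands to transferrin-depleted hemolymph. If Alas and red fluorescence fall only with iron-fed donors, and free iron cannot substitute, retain a ferritin route. Its share in healthy glands remains unknown.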